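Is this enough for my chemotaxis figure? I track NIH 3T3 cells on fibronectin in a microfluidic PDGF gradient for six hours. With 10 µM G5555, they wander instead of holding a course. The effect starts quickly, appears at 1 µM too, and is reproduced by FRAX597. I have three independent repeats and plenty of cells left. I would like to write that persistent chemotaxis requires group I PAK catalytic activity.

You still need to see whether the defect remains when PI3K is also inhibited. Inhibited PAK keeps binding Rac and other partners, and in fibroblasts it seems to build up as a scaffold, driving PI3K signalling that may drown out the gradient. Different inhibitors, lower doses and kinase-dead PAK can all do this, and it starts quickly, so your controls cannot exclude it.

The mechanism is still a model. Findings vary between labs, and these drugs lower phospho-AKT in some cancer lines, so begin with your own cells.

1. Compare G5555 with vehicle at your assay's dose and timing. Measure phospho-AKT over total AKT, measure spreading, and score cortactin rings in at least 100 cells per replicate. More phospho-AKT, more rings or altered spreading is a warning. Continue even if phospho-AKT falls, since local PIP3 patches remain possible.
2. Run vehicle, G5555, LY294002 (start at 10 µM) and both, each with and without a gradient. Add drugs an hour before tracking.
3. Calculate persistence as net displacement divided by path length over equal durations. Each treatment's response is persistence with the gradient minus persistence without it. Assess speed and alignment separately.
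4. Confirm that the response survives LY294002 alone, because otherwise the test is uninformative. Then make the decisive comparison: G5555 versus vehicle, set against both drugs versus LY294002.
5. Repeat the first measurements to verify that co-treatment suppresses any excess signalling. Confirm that PAK stays inhibited, and adjust doses if necessary.

Rescue means the response can run without PAK catalysis when PI3K is inhibited. Partial rescue suggests PI3K explains some of the loss, bearing in mind that LY294002 is imperfectly selective. A defect remaining despite verified suppression supports your sentence without proving it.

If you can, also deplete PAK1 and PAK2, with and without G5555. An effect of inactive PAK should be absent after depletion alone, and depletion should blunt the drug's effect.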